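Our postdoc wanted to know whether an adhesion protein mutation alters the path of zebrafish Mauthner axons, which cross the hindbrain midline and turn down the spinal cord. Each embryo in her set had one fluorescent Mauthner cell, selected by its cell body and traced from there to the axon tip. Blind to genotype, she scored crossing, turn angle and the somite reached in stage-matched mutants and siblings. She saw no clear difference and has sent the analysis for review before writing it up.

The scoring suits these data. Angle and arrival become misleading when many axons are labeled together, because those that complete a turn can mask others that stop at it. A densely filled tract therefore needs a check on how much of its width continues past the choice point.

In this set, each observation is one axon followed to its end. Had it stopped at the midline, the tracing would have ended there and her scores would have recorded the failure. No labeled neighbors could cover for it. Selecting cells by their bodies also means that an axon did not have to reach the spinal cord to be included. A width ratio would only describe the caliber of a single fiber.

She should go ahead with the write-up, giving the proportion of axons that crossed and the distributions of angle and final position, with the embryo as the unit. Confidence intervals will show how large a difference remains possible. Her reading of no detectable pathfinding change at this stage is sound.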